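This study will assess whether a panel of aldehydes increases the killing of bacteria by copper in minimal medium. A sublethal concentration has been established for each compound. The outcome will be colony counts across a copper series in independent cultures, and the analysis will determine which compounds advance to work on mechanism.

Each aldehyde will be tested both 24 hours before copper and alongside it, with time-matched controls. Schedules will never be pooled, since opposite effects could cancel. In *Mycobacterium tuberculosis*, methylglyoxal sensitizes on simultaneous addition and para-hydroxybenzaldehyde on pretreatment, while each appears protective otherwise, although that protection remains unquantified.

Per schedule and copper dose, we will report I = log10(combination / aldehyde only) − log10(copper only / untreated). Negative values denote sensitization, and positive values denote protection. A compound will advance if I is reproducibly negative under either schedule.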